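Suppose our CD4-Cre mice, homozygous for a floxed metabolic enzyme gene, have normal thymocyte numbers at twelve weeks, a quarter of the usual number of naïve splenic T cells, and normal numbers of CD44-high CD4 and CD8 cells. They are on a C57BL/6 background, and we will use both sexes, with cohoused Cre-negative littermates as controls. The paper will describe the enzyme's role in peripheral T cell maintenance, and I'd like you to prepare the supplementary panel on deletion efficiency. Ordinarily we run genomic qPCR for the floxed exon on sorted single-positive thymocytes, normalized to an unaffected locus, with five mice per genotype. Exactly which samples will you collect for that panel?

The panel must establish that the gene is deleted in the cells about which the paper draws conclusions. CD4-Cre acts around the double-positive stage, so single-positive thymocytes report initial deletion in both lineages. Excision is irreversible, which ordinarily makes them a reasonable proxy for peripheral T cells. Background, sex and housing are adequately handled by the littermate design.

After leaving the thymus, however, these cells appear to face strong selection, since three quarters of the naïve compartment is missing. Any cell that escaped deletion would have an advantage, and the resulting lymphopenia encourages homeostatic proliferation, during which T cells become CD44-high. By twelve weeks, a few percent of undeleted thymic emigrants could have filled much of that compartment. Normal CD44-high numbers could thus mean either that these cells do not need the enzyme or that they need it so badly that only escapees remain. Nearly complete deletion in thymocytes would be compatible with both readings.

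Total splenic T cells would not resolve this, because they average subsets whose proportions differ between genotypes. Naïve and CD44-high cells must be measured separately, as must CD4 and CD8 cells, which differ in their homeostatic expansion. The existing genomic qPCR is suitable, since substantial enrichment of escapees would raise the floxed-exon signal well above its thymic level. Thymocytes remain useful as that baseline. Similarly low signals throughout would support real tolerance of deletion in CD44-high cells, whereas recovery of the exon would indicate selection.

A thymus-only panel carries a serious risk of presenting escapees as enzyme-independent cells. The collection should therefore comprise six sorted populations from each of five mice per genotype at twelve weeks: CD4 and CD8 single-positive thymocytes, splenic naïve (CD44-low, CD62L-high) CD4 and CD8 T cells, and splenic CD44-high CD4 and CD8 T cells, giving sixty samples in all.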